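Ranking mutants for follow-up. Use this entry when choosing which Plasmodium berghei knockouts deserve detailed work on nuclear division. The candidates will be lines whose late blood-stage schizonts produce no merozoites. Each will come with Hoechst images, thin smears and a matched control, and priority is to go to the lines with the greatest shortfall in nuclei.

Hoechst counts come from separated DNA masses, which Plasmodium produces inside intact nuclear envelopes. In arrested pbsip2 knockouts, these can greatly outnumber Giemsa nuclei, probably because the final division is missed. Check each candidate accordingly.

1. Score both stains blind in identical bins, because foci alone could demote a badly affected line.
2. List each count separately against its control, so that disagreements remain visible.
3. Image nuclear envelopes before declaring division failed or complete, since Giemsa may merge adjacent nuclei.

Keep lines with many foci but few Giemsa nuclei on the shortlist.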